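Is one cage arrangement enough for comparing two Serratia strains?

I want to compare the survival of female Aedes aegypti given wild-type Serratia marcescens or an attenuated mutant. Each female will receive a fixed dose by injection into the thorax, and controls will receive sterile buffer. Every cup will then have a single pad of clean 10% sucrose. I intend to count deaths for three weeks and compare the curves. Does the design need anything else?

Make sure the injected dose is the same for both strains, because your comparison rests on that. Your single cage arrangement is fine.

A second arrangement is needed when the bacteria come in the drink. Female Aedes aegypti feeding on dense S. marcescens in sugar live longer if they also have plain water, and the benefit can be much greater with one strain than another. In those assays the gap between strains depends on the setup, so every group should be run with and without water.

Your bacteria go in through a needle, and the pads hold clean sugar. A female can drink as much as she likes without having to swallow the inoculum, so that problem does not arise.

I would run it like this:

1. Take females of the same age from one rearing batch and assign them at random to wild type, mutant or buffer, with several cups for each.
2. Grow both strains to the same phase, wash them and dilute them in the buffer used for the controls. Plate each inoculum, since equal optical densities need not mean equal live counts.
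3. Inject the same volume into every female, using a separate needle for each treatment. Alternate treatments in small batches and keep the time under anesthesia similar.
4. Homogenize and plate a few extra females from each group immediately, to check what you delivered.
5. Replace all the sucrose pads on the same schedule, and rotate the cups around the incubator.
6. Count deaths at fixed times, and do so several times a day at first, because injected Serratia can kill quickly. The buffer group will show the losses due to wounding.
7. Compare the survival curves, allowing for differences among cups and censoring females still alive on day 21. Repeat with a fresh batch.

Go ahead with your three treatments and one sucrose pad per cup.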